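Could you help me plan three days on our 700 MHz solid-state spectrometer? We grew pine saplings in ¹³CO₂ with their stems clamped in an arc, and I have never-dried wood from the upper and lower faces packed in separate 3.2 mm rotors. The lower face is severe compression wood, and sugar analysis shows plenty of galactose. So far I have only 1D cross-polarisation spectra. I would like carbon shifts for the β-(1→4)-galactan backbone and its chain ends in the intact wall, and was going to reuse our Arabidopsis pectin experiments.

Spend the time on cross-polarisation proton-driven spin diffusion (CP-PDSD) spectra of both rotors. Pectin experiments, such as direct-polarisation INADEQUATE with fast recycling, depend on mobile chains giving sharp lines. Compression-wood galactan is relatively immobile and disordered even when never dried, so its lines are broad and overlap cellulose. INADEQUATE gives only fragments of the assignment, even with CP, and adding water is unlikely to help. Spin diffusion lets you read the whole residue from its most distinctive carbon, C4.

1. Record the compression wood at room temperature with 1 ms ramped contact, a 2 s recycle delay and about 7 ms of indirect acquisition. Spinning at 12 kHz suits 600 MHz, so check where sidebands fall at your field and adjust it if necessary.
2. Use 30 ms mixing, which keeps cross peaks mostly within one residue. At 400 ms you would bring in neighbouring polymers.
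3. Record the upper-face, or opposite, wood identically as your galactan-poor reference.
4. Process both with 50 Hz exponential broadening in the direct dimension and a squared sine bell in the indirect one.
5. Extract slices from both at 78.5 ppm, for C4 of 4-linked galactose, and 69.5 ppm, for C4 of terminal galactose.
6. At each position, calculate difference = compression slice − k × opposite slice. Start with the k that matches cellulose C4 at 89 ppm, then vary it and trust only peaks that stay in place.
7. Check each difference for a full galactose pattern. Expect broad backbone peaks, with C1 near 105 ppm, C2, C3 and C5 within 72–76 ppm, and C6 near 62 ppm.

Confirm that the upper face contains less galactose by sugar analysis. It still has some galactan and differs in other polymers, so the subtraction cannot give amounts. Experience is limited to young pine of one species, so first compare your CP spectra with direct-polarisation spectra at 2 s and 20 s delays. Proceed if the carbohydrate signals stay broad. Sharp galactan signals favoured at 2 s would justify your original plan.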